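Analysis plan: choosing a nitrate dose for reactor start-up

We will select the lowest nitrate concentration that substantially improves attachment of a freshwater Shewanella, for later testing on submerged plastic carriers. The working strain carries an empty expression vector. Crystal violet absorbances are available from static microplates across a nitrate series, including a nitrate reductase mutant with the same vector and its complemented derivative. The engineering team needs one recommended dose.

Stain in a static well comes from two populations that can respond differently: a band at the air–liquid boundary and a film on the oxygen-poor floor. Nitrate may act chiefly on the floor, while an empty vector can swell the band enough to obscure a doubling. Large responses may remain visible as moderate ones vanish, so totals could lead us to recommend too much nitrate.

**Outcome.** Floor staining relative to the same strain without nitrate will be primary. Band and total will be secondary.

**Controls.** We will rerun the series in 200 µL flat-bottom cultures, adding plasmid-free wild type and mutant at every dose, including zero. The vector effect's cause and generality are unknown. This pair will reveal any shift from the vector or its selection and test dependence on the reductase.

**Inspection.** No well will receive solvent until it has been stained, dried, photographed laterally and from beneath, and scored for each region. This is the essential record.

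**Extraction.** If bands are modest and similar, whole-well values will suffice. Otherwise, each floor will receive 50 µL of 30% acetic acid, delivered clear of the walls. After 15 minutes covered and still, the entire extract will go into 50 µL of solvent in a new plate. Wall stain will then be dissolved in 250 µL for 15 minutes, and 100 µL transferred.

**Calculation.** Both fractions will be read at 590 nm against blanks handled identically. Amount equals corrected absorbance × dilution factor × extraction volume, giving multipliers of 100 for the floor and 250 for the band.

**Validation.** Sequential extraction is unproven, so a pilot must show cleared floors, intact bands and sums matching parallel whole wells. Failing that, we will quantify floor images. Nitrite measurements will independently check complementation.

**Decision.** We will compare all three dose responses across strains and recommend the lowest dose that reproducibly doubles floor staining in the working strain, reporting any disagreement with its plasmid-free parent.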